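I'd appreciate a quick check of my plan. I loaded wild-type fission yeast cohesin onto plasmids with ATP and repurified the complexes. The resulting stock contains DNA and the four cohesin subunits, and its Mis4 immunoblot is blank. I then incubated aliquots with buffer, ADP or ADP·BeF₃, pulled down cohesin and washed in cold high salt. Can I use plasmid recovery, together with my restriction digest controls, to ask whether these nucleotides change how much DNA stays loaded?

Circular DNA can survive cold washes without being fully loaded when cohesin and its loader enclose it before hydrolysis. Such samples need an hour in high salt at 32°C. Your complexes, though, were loaded with ATP and freed of Mis4 before meeting the analog, so they cannot form that intermediate.

Go ahead with your cold measurements. Divide recovered plasmid by input, subtract bead background, and express each nucleotide condition relative to buffer. Check that cohesin recovery is comparable and that cutting releases the DNA, then read differences as changes in retention.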